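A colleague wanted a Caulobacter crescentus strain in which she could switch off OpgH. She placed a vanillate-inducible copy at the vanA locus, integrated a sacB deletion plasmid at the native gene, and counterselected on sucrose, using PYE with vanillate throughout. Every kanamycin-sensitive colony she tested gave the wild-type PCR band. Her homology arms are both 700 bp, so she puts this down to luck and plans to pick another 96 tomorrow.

She should rebuild in M2G minimal medium before picking more. Equal arms predict about half deletions only if both products survive equally well, and for opgH the yield in PYE may be near zero despite induction. PYE's low osmolarity is the likely, though unproven, cause. Even normal growth of a finished strain in PYE with vanillate would not clear the medium. She should use M2G with 0.5 mM vanillate for every culture and plate, from transformation recovery through patching, allow three to five days per plating at 30°C, and test about 24 candidates.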